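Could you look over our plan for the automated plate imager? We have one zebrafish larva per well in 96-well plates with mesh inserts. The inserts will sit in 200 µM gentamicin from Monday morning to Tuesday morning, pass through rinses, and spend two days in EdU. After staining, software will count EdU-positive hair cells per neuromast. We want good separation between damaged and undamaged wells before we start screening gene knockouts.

Move the EdU to Monday. Put 500 µM in with the gentamicin for all 24 hours, and give undamaged wells EdU alone. Rinse on Tuesday, then allow 48 hours in plain medium before fixing.

Precursors probably replicate their DNA while the drug is still killing hair cells, so Tuesday's label could arrive too late. Since normal growth labels your controls, the two sets of wells might look identical despite good regeneration. Evidence for this failure is only qualitative, so check on one plate that damaged wild types clearly exceed controls before screening.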